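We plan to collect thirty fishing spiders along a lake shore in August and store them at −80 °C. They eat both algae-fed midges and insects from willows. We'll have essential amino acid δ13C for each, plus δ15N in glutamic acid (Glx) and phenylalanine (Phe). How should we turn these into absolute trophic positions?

Any conversion needs a figure for how much one feeding step adds, and the customary 7.6‰ was set in other animals. Rules carried into a new group predict that it will resemble the old one. Colloid chemists meet this when they scale from long polymers to short ones to clump coated beads: the calculated dose does nothing, possibly because small coils slip into the coating.

Here the spider is the newcomer. On limited feeding evidence, it widens the Glx−Phe difference by only about 1.9‰. The standard equation would put your animals about 0.75 too low, shortening the whole food chain.

Give the spider its own term:

TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89)/7.64

Estimate each animal's algal protein fraction, f, from your carbon data, and set the producer baseline to β = 3.4f − 8.4(1 − f). Leave the divisor alone, because the insect steps are ordinary, and carry a standard deviation of 1.39‰ on the spider term.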